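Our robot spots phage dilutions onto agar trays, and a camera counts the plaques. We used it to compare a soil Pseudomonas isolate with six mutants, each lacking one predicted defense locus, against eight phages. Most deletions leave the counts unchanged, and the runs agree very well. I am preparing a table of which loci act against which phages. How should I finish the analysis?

Before filling in the table, measure how much each phage multiplies in liquid on all seven strains. Your camera records whether a plaque formed, and a plaque can form even when a locus reduces the progeny of each infection. A fivefold loss per cycle could escape the count while building to 125-fold over three cycles. Robotic precision cannot correct that.

1. Treat each mutant as the control for its locus and the parent as the defended strain. Bring them to the same exponential-phase density, and verify similar growth rates, since slower hosts may yield less phage.
2. Dose every culture equally, starting at one phage per 100 to 1,000 cells. Dose cell-free wells too, to establish input.
3. Shake for around three hours, tuning dose and time for each phage with a pilot time course. Harvest when the phage in the mutant culture has increased at least hundredfold and is still climbing. Later samples let inhibited phage catch up.
4. Filter out the cells. Have the robot titer all filtrates on the same permissive host lacking these defenses.
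5. Divide final titer by input titer to obtain R. Report log10(mutant R / parent R), with its mean and uncertainty across three or more independent cultures.

If the mutant supports good amplification, a parent R near or below one means no net replication. A parent R above one but reliably below the mutant's means partial defense. Poor amplification on the mutant makes the comparison uninformative. Compare loci mainly within a phage, because cycle times differ and leftover input caps measurable protection.

Give each assay its own column, and enter "no defense detected" only where both are negative. Claiming abortive infection would take a separate test at about five phages per cell, showing cell death with few progeny.

Liquid measurements can be stronger and more reproducible, but that evidence is limited to one family in enteric bacteria. Your paired columns will show whether it extends to these loci.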